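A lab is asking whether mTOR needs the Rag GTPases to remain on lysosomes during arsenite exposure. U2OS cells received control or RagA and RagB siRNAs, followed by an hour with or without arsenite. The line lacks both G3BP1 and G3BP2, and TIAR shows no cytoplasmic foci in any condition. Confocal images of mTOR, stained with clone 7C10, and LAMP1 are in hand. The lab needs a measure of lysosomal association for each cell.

A hasty result based on raw spot brightness would confuse recruitment with differences in mTOR expression or staining strength. The right measure follows from what contributes to each pixel.

Write the mean intensity on lysosomes as I(L) = B + k × (C + L), where B is background, k is the staining and imaging gain, C is detectable cytoplasmic mTOR, and L is the additional detectable mTOR on lysosomes. Just outside them, I(C) = B + k × C. Subtracting background and dividing gives

R = [I(L) − B] / [I(C) − B] = 1 + L/C.

The gain cancels, and R approaches one as lysosomal association is lost.

Could one antibody leave out something important? It can when cells contain stress granules and the aim is to map mTOR across compartments. Clone 7C10 can miss the granule pool, which then calls for an antibody such as sc-1549-R on matched coverslips. These cells, however, lack the G3BP proteins needed to assemble granules after arsenite, and the TIAR stain agrees. The question also concerns only lysosomes. The existing 7C10 images are sufficient, and the ordinary analysis applies.

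1. Confirm that the images are unsaturated and share acquisition settings, and estimate B from a control without primary antibody.
2. Outline each cell and segment its lysosomes using LAMP1 alone.
3. Take a narrow band of cytoplasm around that mask, leaving out the nucleus.
4. Measure both means and calculate R for each cell.
5. Summarize each condition within each independent experiment, then compare control and Rag-depleted cells with and without arsenite.
6. Verify the Rag depletion, and check the stain's specificity by mTOR knockdown.

If R remains above one in stressed controls and falls toward one after Rag depletion, the lab can conclude that lysosomal mTOR localization in this line depends on the Rags during arsenite exposure.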